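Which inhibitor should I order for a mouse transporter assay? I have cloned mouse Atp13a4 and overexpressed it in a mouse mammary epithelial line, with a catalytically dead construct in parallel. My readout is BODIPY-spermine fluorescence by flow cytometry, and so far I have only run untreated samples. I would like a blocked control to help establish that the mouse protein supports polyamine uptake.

Most people would reach for benzyl viologen, but a negative result could wrongly persuade you that your clone is inactive. That compound can suppress native uptake in one line while doing nothing detectable to uptake from overexpressed ATP13A4 in another.

Order MGBG, methylglyoxal bis(guanylhydrazone), which competes as a substrate. Give parental, wild-type and dead-construct cells either vehicle or 10 µM MGBG for 30 minutes. Follow with 1 µM probe for two hours, then wash and acquire. Include a viability stain, because extra ATP13A4 makes MGBG more toxic.

Your evidence for activity is the background-corrected difference between wild-type and dead-construct cells. Divide that difference under MGBG by the difference under vehicle, and subtract the ratio from one to get the fraction inhibited. Some signal may remain, and the two control lines should barely shift.

This advice rests on overexpression in one human background, so try both compounds in your mouse cells. Keep the dead construct in every run, because MGBG sensitivity alone cannot identify the transporter.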